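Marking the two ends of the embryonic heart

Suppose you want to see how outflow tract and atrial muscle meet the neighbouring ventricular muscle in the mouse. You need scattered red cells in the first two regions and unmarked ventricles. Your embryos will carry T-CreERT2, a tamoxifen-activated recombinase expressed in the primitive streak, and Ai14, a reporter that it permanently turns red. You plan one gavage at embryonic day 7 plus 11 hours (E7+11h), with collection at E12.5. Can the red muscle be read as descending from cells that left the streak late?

A red muscle cell arises when one of its ancestors contains CreERT2 while tamoxifen is active. The enzyme removes a stop cassette from the reporter, and every descendant inherits the change. Because the drug stays active for at least a day, a dose can mark cells that express T well after the gavage.

This causes trouble when an early dose is meant to select early cells. In T-CreERT2; Ai14 mice, dosing at E6+8h marks about a third of ventricular muscle and most atrial and outflow muscle, although ventricular progenitors leave the streak first.

The planned dose, however, comes at E7+11h. By then the ventricular progenitors have left and switched T off, and dosing at this age spares the ventricles entirely. However long the drug lingers, it cannot act on expression that ended before it arrived. The ordinary single-dose experiment therefore suits the question.

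Begin by pairing the mice for two hours, and count that mating as E0. Weigh each pregnant female and give the planned gavage at E7+11h. Collect the embryos at E12.5, when all three regions have formed, and identify those carrying both alleles. Fix and section the hearts, choosing planes that pass through the junctions of interest. Stain for a muscle marker such as cardiac troponin T so that red muscle can be distinguished from other red cells. Then image each junction and record where the marked muscle lies.

Expect average coverage of a fifth or less in the atria and outflow tract. Most muscle there will be dark, so the information lies in the positions of the red cells. That sparseness provides the scattered pattern you wanted.

Give the single dose as planned, and read the red muscle as the progeny of late-departing cells.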